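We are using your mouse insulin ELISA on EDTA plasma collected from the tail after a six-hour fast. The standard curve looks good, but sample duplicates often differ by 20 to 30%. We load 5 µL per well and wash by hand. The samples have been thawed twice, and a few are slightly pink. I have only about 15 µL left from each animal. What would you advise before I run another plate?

The likeliest cause is uneven sampling of 5 µL of plasma, often from small fibrin clots after thawing. If your standard duplicates are tight, washing is a less likely culprit. Hold off on the remaining samples until you have tested the following on spare plasma.

1. Thaw on ice, mix gently, and spin at about 10,000 g for five minutes at 4 °C. Avoid the pellet and any lipid layer.
2. Use a calibrated P10 with fresh low-retention tips, dispense into the liquid in the well, and check that each tip empties.
3. Wash with equal volumes and soak times, tap out firmly, and remove bubbles before reading.

Run six to eight replicates each of pooled plasma and a standard of similar concentration, aiming for a CV below 10%. Scatter in plasma alone implicates the sample, while scatter in both points to pipetting or washing. Also check where your samples fell on the curve. Fasted values near the lowest standard are inherently noisy and call for a more sensitive assay.

Hemolysis releases an enzyme that degrades insulin, so flag the pink samples. Both this and repeated thawing can lower results, but should affect duplicates equally.

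Your 15 µL allows one more duplicate run, so repeat only the failed pairs, plus a few good ones to compare plates. Next time, freeze single-use aliquots.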